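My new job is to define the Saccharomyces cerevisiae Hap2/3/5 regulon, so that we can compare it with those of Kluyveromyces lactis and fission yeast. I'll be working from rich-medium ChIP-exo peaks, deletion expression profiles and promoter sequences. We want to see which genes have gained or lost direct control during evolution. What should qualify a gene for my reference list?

Most people would intersect peaks with responsive genes. But ChIP-exo can drop roughly a third of this complex's occupied sites, whose genes are Hap-dependent about as often as those at detected sites. I could mistake those gaps for evolutionary losses.

I'll check recovery of known targets, then try another good ChIP dataset, which could recover most omissions. Even a double negative won't exclude binding. Dependent genes with proximal CCAAT motifs stay as candidates, and if known targets remain missing too, I'll footprint or mutate the motif before scoring a loss.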